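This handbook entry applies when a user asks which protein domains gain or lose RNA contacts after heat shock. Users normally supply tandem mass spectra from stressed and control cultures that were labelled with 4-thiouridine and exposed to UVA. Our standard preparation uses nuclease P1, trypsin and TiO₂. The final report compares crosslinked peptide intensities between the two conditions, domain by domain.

1. Before quantifying, search both conditions for +385.9916 Da (4-thio-UMP − H₂S + HPO₃) as well as +306.0253 Da. Although P1 yields monophosphates, the two-phosphate form can be the most common, and domains detected only through it would otherwise drop out of the comparison.

2. Retain it when shortening the list, because intact dinucleotide masses cannot recover those peptides.

3. Check that it survives lambda phosphatase while ordinary phosphopeptides decline, since survival indicates that the nucleotide holds the additional phosphate.

4. Report each adduct's share, because the balance may vary between preparations.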